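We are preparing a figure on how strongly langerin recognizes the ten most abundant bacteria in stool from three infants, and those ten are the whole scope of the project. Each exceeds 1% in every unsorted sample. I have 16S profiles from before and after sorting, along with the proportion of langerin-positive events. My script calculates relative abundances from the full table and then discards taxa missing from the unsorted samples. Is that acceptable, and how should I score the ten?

Keep your filter and score the ten as usual. For each infant, multiply the proportion of positive events by the taxon's positive-fraction abundance, divide by its input abundance, and then average across infants. Discarding taxa unseen in the input matters when you are searching for binders, because sorting can expose rare ones that merit testing in culture even if they look like contaminants. Your question concerns only abundant residents, all measured well before sorting. The filter cannot remove any of them or alter their scores, so go ahead with the figure.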